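Subtracting a wild-type photosystem's absorption spectrum from a mutant's is supposed to reveal which built-in pigments have changed. I have been reading about how it misleads. Loose carotenoid accompanies the purified complexes in unequal amounts and mimics a mutation effect. The test is to repurify both samples gently and see which differences persist.

What I take from this is that a control sample cancels a passenger only if both samples carry the same amount.

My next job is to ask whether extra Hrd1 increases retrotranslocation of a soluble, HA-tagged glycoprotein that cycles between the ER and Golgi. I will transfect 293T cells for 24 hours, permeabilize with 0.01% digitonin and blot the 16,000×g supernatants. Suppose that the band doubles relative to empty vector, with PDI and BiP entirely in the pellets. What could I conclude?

I would also be comparing two fractions as though each held one thing, so any change in accompanying material would be assigned to that thing. Free glycoprotein is my integral pigment, and glycoprotein inside transport vesicles is my loose carotenoid. Both bands could be inflated, perhaps unequally. I might announce more membrane crossing when only the vesicle load had risen.

Clean PDI and BiP lanes wouldn't help, since those proteins largely stay in the ER while small vesicles remain in this supernatant. Each band is an upper bound on free protein extracted, and a ratio of two upper bounds settles nothing.

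I will clear both samples at 100,000×g for 30 minutes and confirm that the vesicle marker ERGIC-53 has gone. I will also digest the supernatants with 0.3 mg/ml trypsin for an hour at 4°C, with and without Triton X-100. Only a doubling that survives clearing, in protein digestible without detergent, will count as more free glycoprotein.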